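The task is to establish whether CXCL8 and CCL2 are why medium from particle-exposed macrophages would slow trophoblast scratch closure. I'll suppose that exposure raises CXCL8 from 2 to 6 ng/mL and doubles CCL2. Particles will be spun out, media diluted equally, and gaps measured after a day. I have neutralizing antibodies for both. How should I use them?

Exposure changes the amount of something already present in health. Whenever the healthy amount supports a function, correcting too far can impair it again, so a real cause appears to have no effect.

Flooding these wells with antibody would remove the original 2 ng/mL along with the added 4. Closure might stay slow, and I'd dismiss the right explanation.

Since trophoblasts probably need some CXCL8 and CCL2 but are slowed by too much, my target is the unexposed level. That means blocking roughly two thirds and one half respectively, though fractions won't give me doses. I'll titrate each antibody and the pair in the scratch assay, doubling from 0.125 to 2 µg/mL, in both media, with antibody-free and IgG-matched isotype wells. I'll pick the lowest dose that nearly restores closure without slowing controls, then confirm it and its neighbours on independent batches.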